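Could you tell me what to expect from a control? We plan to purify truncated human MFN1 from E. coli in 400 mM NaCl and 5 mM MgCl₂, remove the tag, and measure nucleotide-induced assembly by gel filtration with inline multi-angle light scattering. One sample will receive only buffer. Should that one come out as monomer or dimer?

People often fret that an elongated monomer elutes like a dimer, but light scattering gives you mass regardless of shape.

I did pause over your adding a ligand that the host also makes, since any that lingers leaves a control already treated. The ion channel TRPM2, for example, stays inactivated after an ordinary calcium-free wash, probably because it clings to the remaining traces of calcium.

For that to matter, your protein must hold its ligand throughout purification. Truncated MFN2 does: in your buffers it keeps bacterial nucleotide and emerges mostly dimeric, masking induced assembly. It needs magnesium-free buffers with 1 M NaCl, then 800 mM, until gel filtration.

You have MFN1, however, which releases GDP much faster and comes out empty from ordinary buffers. Expect monomer in the control, and treat it as a true baseline. Purify in 400 mM NaCl and 5 mM MgCl₂, just as you planned.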